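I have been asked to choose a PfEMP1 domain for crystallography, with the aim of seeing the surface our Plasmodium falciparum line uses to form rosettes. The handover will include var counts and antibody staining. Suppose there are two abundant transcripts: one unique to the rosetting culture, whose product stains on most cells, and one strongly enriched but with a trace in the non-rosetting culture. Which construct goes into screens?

That trace in the non-rosetting culture does not disqualify the second transcript. Such a variant can be the adhesin even when the unique one stains on nearly every mature infected cell. This is known from only one cultured line, but I could spend months solving the wrong structure. Before screening, I will test both NTS-DBLα domains for binding to uninfected erythrocytes and compare their antibodies for rosette disruption. I will crystallise whichever binds, with most confidence if its antibody also blocks, and keep both if both bind.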